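To test a biofilm remover, one must first grow a substantial biofilm. Acinetobacter baumannii builds much more on glass when its starter culture has stood still than when it has been shaken, even after dilution to equal density. Accumulated chemical signals probably prepare the cells to attach.

Mouse melanoma cells show something similar. Once B16F10 cultures become crowded, they darken and give smaller or fewer tumours, although the injection contains the usual number of live cells. They have probably become more mature and slower growing. In both cases, standardising the test leaves earlier differences intact.

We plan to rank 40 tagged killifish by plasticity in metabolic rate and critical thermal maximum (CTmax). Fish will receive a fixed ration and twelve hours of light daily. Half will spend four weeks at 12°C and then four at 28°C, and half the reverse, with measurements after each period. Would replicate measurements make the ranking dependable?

Four weeks of acclimation, like matched density or cell number, is being trusted to make subjects equivalent. The parallels cannot tell us which history will persist. In killifish it is the warm one, probably through slow cold acclimation, hardening by the warm trial, or both. Warm-first fish show about 1°C higher CTmax and lower metabolism at 12°C, so they will rank too low for CTmax plasticity and too high for metabolic plasticity. Replicates would reproduce that error.

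Earlier cold has no detectable effect on warm readings, so counterbalancing supplies nothing to cancel the bias. Settle the order before adding measurements. Test all 40 fish cold first, then allow four weeks warm, measuring metabolism before CTmax each time. This should remove order as a source of differences in rank. Keep additional fish at constant temperature to reveal effects of time and retesting.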